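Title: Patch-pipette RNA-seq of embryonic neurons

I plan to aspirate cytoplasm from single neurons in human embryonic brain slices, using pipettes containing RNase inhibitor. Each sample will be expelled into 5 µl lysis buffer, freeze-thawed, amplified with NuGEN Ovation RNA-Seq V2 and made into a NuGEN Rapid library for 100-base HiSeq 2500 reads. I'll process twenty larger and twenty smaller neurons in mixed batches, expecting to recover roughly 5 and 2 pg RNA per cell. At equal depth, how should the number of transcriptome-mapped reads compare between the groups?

Equal depth gives similar mapped counts only if the libraries mostly contain cellular cDNA. Ovation V2 is designed for at least 500 pg RNA, so your inputs are roughly 100 and 250 times too low. With so little competing template, primer-derived products can dominate amplification, giving respectable DNA yields that consume reads without mapping. RNase inhibitor and mixed batches won't prevent this.

Pilot 2 and 5 pg RNA standards against no-template blanks, or switch to a single-cell chemistry such as Smart-seq2. As planned, expect few transcriptome-mapped reads in both groups. Larger neurons may give somewhat more, but that would mainly reflect less artefact, and variable background could obscure the difference.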